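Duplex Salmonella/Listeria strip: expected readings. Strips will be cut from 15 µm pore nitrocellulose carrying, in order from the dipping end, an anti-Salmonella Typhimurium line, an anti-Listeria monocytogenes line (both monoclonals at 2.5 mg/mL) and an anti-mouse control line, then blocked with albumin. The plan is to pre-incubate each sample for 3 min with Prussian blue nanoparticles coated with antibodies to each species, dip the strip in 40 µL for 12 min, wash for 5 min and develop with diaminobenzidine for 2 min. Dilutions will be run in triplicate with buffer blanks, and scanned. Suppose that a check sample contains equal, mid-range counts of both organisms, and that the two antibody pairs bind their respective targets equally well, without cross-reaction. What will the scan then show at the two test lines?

Each line's signal depends on how much labelled target passes through it and how efficiently that target is captured. The Listeria line lies farther along, so its position could conceivably change the reading. The wetting front does slow as it climbs, but once both lines are wet, liquid crosses them at the same rate, and nearly the same volume passes through each during the run and wash. Labelling largely takes place during pre-incubation, so the brief extra travel adds little binding time. Without cross-reaction, the Salmonella line does not remove Listeria complexes, and the blocked 15 µm pores are wide enough that losses over the short gap should be small. Both lines then receive the same diaminobenzidine development.

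With equal counts, equal antibody loading and equally effective pairs, any positional difference should be minor at mid-range. The scan will show two clear brown test lines of approximately equal intensity, both well above the buffer blanks, with a developed control line beyond them.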